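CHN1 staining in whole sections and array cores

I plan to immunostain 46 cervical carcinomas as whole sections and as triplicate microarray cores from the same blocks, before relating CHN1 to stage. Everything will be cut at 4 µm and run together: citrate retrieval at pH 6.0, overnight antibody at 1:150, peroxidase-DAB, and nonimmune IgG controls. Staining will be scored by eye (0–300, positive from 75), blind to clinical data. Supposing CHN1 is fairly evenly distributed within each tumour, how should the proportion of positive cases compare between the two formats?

A microarray core is a small sample of the same fixed tissue that supplies the whole section. With equal section thickness and a shared retrieval, antibody and DAB run, a given tumour cell should stain much the same in either format. The main difference is how much tumour you see. A 0–300 score combines intensity with the percentage of cells stained, so it doesn't rise simply because the area is larger. Cores mislead chiefly when expression is patchy, and with evenly distributed CHN1, three cores from viable tumour should represent it well.

Scoring by eye does involve judgement, and one reader might call moderate what another calls weak. To separate the two positive rates, though, that judgement would have to shift consistently with format. Here the same tumours are assessed with the same stain, scale and cutoff, so a strict or generous reader moves both sets together. Ordinary inconsistency will flip a few cases near 75 in either direction, with little net effect. Blinding also prevents knowledge of stage from steering the scores.

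**The proportion of positive cases should therefore be about the same in the two formats**, and largely the same tumours should be positive in each. Each of your 46 cases is worth about 2.2 percentage points, so a net difference of one or two cases, roughly 2–4 points, would be unremarkable. Disagreements should cluster near the threshold, such as a tumour scoring 70 in one format and 85 in the other, while clearly negative and strongly positive tumours should agree.

Average the evaluable cores for each tumour, apply the cutoff of 75, and report the paired calls in a two-by-two table with percentage agreement and kappa. With the close agreement expected, the cores can stand in for whole sections when you relate CHN1 to stage.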